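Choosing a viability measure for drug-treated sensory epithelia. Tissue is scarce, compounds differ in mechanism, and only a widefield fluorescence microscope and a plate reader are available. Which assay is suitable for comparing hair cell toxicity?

I'd count surviving hair cells in fixed whole mounts on the widefield microscope. Counting is specific to hair cells, works however the drug kills them and leaves a sample you can revisit. Plate reader assays such as ATP, MTT, resazurin and LDH mostly report the other cells in the tissue, and metabolic inhibitors can shift several of them without killing anything.

For a first run, I'd do the following:

- Treat for a fixed period, usually 24 to 48 hours, with vehicle and a known ototoxin such as gentamicin alongside. Three or four widely spaced concentrations will locate the toxic range.
- Fix in 4% paraformaldehyde for 20 to 30 minutes and stain for myosin VIIa, with phalloidin and DAPI. Phalloidin shows bundles and the scars left by lost cells, which helps separate death from weak marker staining.
- Mount flat, hair cells up, and take short focal series at 20x or 40x. If haze obscures the cell bodies, use the phalloidin outlines at the surface as your guide.
- Count cells with a bundle or cuticular plate above an intact nucleus, however weak their myosin VIIa, blind to treatment, in two or three fields per region. Use cells per 100 µm for cochlea, separating inner from outer hair cells, or cells per unit area for utricle.
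- Compare matching positions, since basal and striolar cells are often more vulnerable. Start with four to six explants per condition from different animals, treating the animal as the replicate.

Record marker brightness separately. In neonatal mouse cochlea, high-dose cisplatin can nearly erase myosin VIIa staining in intact hair cells, probably by inhibiting protein synthesis. Other compounds may not do this, but if you see dim, intact cells, give parallel explants 24 hours without drug to see whether they recover or die.

To save tissue, give the two ears of each animal different treatments and refine the doses only for active compounds. Add a later time point before calling any compound harmless, as some kill slowly.

If you also need function, a 10 to 30 second pulse of about 3 µM FM1-43FX before fixation reports transduction, although channel blockers reduce uptake in living cells. Cleaved caspase-3 or TUNEL is useful afterward for mechanism, but misses too much death to rank compounds. I'd use the plate reader only to choose starting doses in a cell line.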